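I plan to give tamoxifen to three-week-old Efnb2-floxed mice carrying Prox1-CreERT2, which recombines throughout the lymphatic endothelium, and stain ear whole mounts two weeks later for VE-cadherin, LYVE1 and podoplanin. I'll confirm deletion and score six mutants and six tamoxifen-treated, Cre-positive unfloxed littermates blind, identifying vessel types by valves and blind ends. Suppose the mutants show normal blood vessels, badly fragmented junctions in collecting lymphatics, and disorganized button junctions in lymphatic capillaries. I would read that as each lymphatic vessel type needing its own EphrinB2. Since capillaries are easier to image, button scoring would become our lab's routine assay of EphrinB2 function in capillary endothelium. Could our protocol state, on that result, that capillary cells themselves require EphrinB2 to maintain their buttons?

The proposed statement says both that deletion disturbs buttons and that the relevant loss occurs in the capillary cells themselves. The design supports the first part well. Tamoxifen-treated, Cre-positive littermates control for drug and Cre toxicity, deletion is confirmed, and scoring is blind. Identifying vessels by valves and blind ends also guards against misclassification if LYVE1 expression changes.

The second part depends on what a conditional knockout can localize. It assigns a requirement to a cell type when deletion is confined to those cells, or when the other deleted cells cannot influence them. Normal blood vessels argue against a blood vascular cause. Within the lymphatic network, however, Prox1-CreERT2 deletes in capillaries, collectors and valves together, and the capillaries drain into those same collectors.

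Collectors with badly fragmented junctions are likely to leak and transport lymph poorly, and EphrinB2 is also needed to maintain valves. Either defect could cause stasis, back pressure and tissue swelling upstream. Buttons are remodelable junctions exposed to flow and wall stretch, so capillary cells with no need for their own EphrinB2 could still develop disorganized buttons. Two weeks allows ample time for this, particularly in a growing ear.

A local requirement and a secondary response to failed drainage therefore predict the same images. Confirming deletion in capillaries does not separate them, and neither does adding mice. The distinction matters for the routine assay, which could end up reporting collector damage while being read as capillary EphrinB2 function.

Separating the two requires deleted and intact capillary cells that share the same drainage. Sparse deletion provides this while leaving collectors largely intact. Defects that follow individual deleted cells would support a local requirement, whereas normal buttons around deleted cells and small patches would favour an indirect effect.

On the planned result, the protocol should state only that lymphatic-wide Efnb2 deletion disrupts collector junctions and capillary buttons. Before adopting button scoring as a capillary-specific assay, run a low-dose tamoxifen mosaic and compare deleted with intact cells in the same capillaries. Identify the deleted cells by loss of EphrinB2 protein or the floxed sequence, since a separate Cre reporter can disagree with the target allele at low doses.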